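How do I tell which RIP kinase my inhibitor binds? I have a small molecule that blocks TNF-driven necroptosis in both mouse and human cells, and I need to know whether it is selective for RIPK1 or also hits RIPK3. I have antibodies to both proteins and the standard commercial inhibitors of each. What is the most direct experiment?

Most people try a cellular thermal shift assay with one reference inhibitor per kinase, but the RIPK3 half lacks a working control. Even at 20 µM, GSK′872 leaves endogenous mouse and human RIPK3 melting like vehicle, although it binds and inhibits the purified enzyme. A dual inhibitor behaving similarly would look RIPK1-selective.

Keep the cellular assay for RIPK1, using Nec-1s in mouse cells and GSK′481 in human cells. For RIPK3, obtain each species' recombinant kinase domain and run two tests.

First, record SYPRO Orange melts from 25 to 80 °C, comparing vehicle, 30 µM GSK′872 and your molecule diluted threefold from 30 µM. Second, measure ADP production over four hours with 10 nM RIPK3 and 10 µM ATP, including 1 µM GSK′872 as the fully inhibited control. A shift plus inhibition points to binding. Seeing neither, while GSK′872 gives both, means you probably miss that domain.

The cellular observation comes from only a few cell lines, and other ligands may behave differently. One that reproducibly shifts RIPK3 in your cells could become your control.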